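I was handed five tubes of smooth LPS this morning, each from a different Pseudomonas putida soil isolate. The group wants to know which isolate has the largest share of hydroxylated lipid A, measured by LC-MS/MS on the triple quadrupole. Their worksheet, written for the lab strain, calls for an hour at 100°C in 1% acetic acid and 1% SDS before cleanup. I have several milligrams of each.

My transitions only see freed lipid A. If an isolate resists the acid, I will get tidy ratios from a fraction that may not represent it. Sharing a species name is no guarantee, although nobody knows how common resistance is.

So I will pilot each isolate beside the lab strain, then silver-stain an SDS-PAGE gel carrying equal loads of heated and untreated LPS, plus untreated at one tenth. A leftover ladder weaker than that last lane means about 90% cleavage or more, and that isolate stays on the worksheet.

Any that fails gets 2% acid and 2% SDS, then 4% of each if needed, at 100°C with hourly gel samples for four hours. Its main portion gets the gentlest treatment that clears the ladder. I will confirm its profile on an independent preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.

Both routes could strip phosphate, aminoarabinose or acyl chains, so the lab strain gets the stronger treatment too. My report will list conditions by isolate.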